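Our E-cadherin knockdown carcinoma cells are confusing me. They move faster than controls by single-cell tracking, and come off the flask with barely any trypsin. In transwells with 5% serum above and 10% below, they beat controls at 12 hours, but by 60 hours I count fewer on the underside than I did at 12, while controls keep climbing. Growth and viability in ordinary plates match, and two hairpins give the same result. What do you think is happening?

I think your knockdown cells are crossing and then falling off the underside, which long assays with serum in both chambers can encourage. A count that drops means cells are being lost, and slower migration alone would only produce a plateau. Their easy release with trypsin suggests weak attachment to the substrate, and without E-cadherin they also have less hold on their neighbours. Controls presumably hold on better and divide, so their count keeps rising. With two hairpins agreeing, this is probably a real phenotype.

Look in the lower wells of both groups first, on the plastic and in the medium. On the next run, take separate inserts at 12, 24 and 60 hours. Collect and spin down the lower medium, trypsinise the well bottom, and count both with a viability dye alongside your underside counts. Do this before washing, and check the washes too, since loosely attached cells can come off during processing. Before adding the counts, convert the underside to a total by multiplying mean cells per field by membrane area (about 0.33 cm² for a 6.5 mm insert) divided by field area. If the combined total keeps rising while the underside count falls, you have your answer.

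Two other explanations are less likely. Your twofold serum gradient will have largely faded well before 60 hours, so fast cells may wander back to the top and be swabbed away. Suspect that if the lower chamber is nearly empty, although it is harder to explain a large drop this way. Cells might also die after crossing or detaching, which viability in ordinary plates wouldn't reveal. Lots of dead cells below, or cleaved caspase-3 staining on the membrane, would point to that.

For the migration comparison, I'd use an endpoint of 8 to 12 hours, with serum-free medium or 0.5% serum above and 10% below. Coat the underside with about 10 µg/mL fibronectin or collagen I for both groups to help retain cells, and fix gently with minimal rinsing. Your 12-hour result already agrees with the tracking, and may even understate the difference. If you need a late time point, report underside and lower-well cells separately, with their sum as the estimate of crossing. That sum includes proliferation, so repeat with mitomycin C titrated to stop division without killing the cells.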